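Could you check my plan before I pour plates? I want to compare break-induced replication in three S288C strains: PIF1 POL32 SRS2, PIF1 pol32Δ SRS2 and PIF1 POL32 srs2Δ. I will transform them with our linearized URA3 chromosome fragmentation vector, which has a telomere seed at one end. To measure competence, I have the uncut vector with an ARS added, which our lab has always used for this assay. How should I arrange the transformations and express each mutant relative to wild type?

Your uncut ARS vector is a suitable control, so go ahead with it.

A circle carrying a telomere seed becomes a concern in pif1-m2 cells, which are short of nuclear Pif1. There it can give no transformants despite needing no repair, and competence has to be measured with a seed-free plasmid in every strain. All three of your strains are PIF1, and this kind of circle works in wild type, pol32 and srs2 cells. You have no reason to replace it.

1. Grow the three strains to a similar density and prepare competent cells from each on the same day.
2. Divide each preparation. Transform one portion with 100 ng of fully linearized vector and another with 100 ng of the ARS circle. Keep a third without DNA to check the selection.
3. Spread the cells on medium lacking uracil and record the fraction plated. Use your established dilutions for the circle. Plate generously for the linear vector in pol32Δ, where you should expect few repair events.
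4. Count the colonies and look over the raw control numbers. If a preparation gives hardly any with the circle, check the cells and plates and repeat it.
5. Divide each count by its fraction plated. BIR efficiency is the corrected linear count divided by the corrected circular count.
6. Divide each mutant's efficiency by the wild-type efficiency from the same day.
7. Perform at least three independent experiments, and report the individual values with their mean and spread.

A mutant whose ratio is consistently below that of wild type can be read in the ordinary way, as having reduced BIR in this assay. Keeping your established control also means that your efficiencies are on the same scale as the lab's earlier ones, provided the protocol is unchanged.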